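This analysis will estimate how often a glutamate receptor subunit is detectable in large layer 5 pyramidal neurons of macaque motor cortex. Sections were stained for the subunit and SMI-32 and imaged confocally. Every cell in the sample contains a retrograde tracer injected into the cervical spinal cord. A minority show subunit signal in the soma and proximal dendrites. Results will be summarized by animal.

Sparse overlap can mislead when SMI-32 is the only evidence of pyramidal identity, because the antibody also marks some large multipolar cells that are probably interneurons. Here, the spinal tracer independently identifies every sampled cell as a corticospinal pyramidal neuron. Cortical interneurons do not project to the cord, so no additional identity stain is needed.

We will therefore score subunit signal against control background as usual, divide positive cells by all sampled cells for each animal, and report the result as expression in SMI-32-positive corticospinal pyramidal neurons.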